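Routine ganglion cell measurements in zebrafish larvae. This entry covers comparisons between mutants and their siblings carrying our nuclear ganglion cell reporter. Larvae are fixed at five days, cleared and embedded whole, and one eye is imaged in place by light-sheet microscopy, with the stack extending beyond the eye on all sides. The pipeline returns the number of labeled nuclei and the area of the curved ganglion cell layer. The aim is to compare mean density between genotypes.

1. Use the entire layer. Restricting analysis to a shared, disc-aligned region is needed when dissection removes unequal amounts of sparse periphery and inflates density. These eyes are uncut and fully imaged, so that error does not arise.
2. Divide each count by that eye's own layer area, because both describe a complete retina.
3. Compare genotypes using one value per larva, since the animal is the replicate.
4. Report counts and areas too, because a mutation can alter density by changing eye size.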